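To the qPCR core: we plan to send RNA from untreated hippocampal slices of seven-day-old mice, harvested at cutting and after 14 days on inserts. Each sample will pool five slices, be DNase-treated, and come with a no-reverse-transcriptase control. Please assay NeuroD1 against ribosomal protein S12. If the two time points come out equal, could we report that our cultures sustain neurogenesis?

Genomic DNA is the usual worry with an unchanging signal, but your digestion and controls cover it. Our concern is that a marker of one developmental stage in the animal is being read as a total in cultured tissue. Such a total can't tell you which cells made the RNA, and their habits may change after explanting. Older granule cells might keep expressing NeuroD1, for instance, though that is untested. Equal values could therefore lead you to call a failing culture healthy.

So no, you couldn't report that. Whole-slice NeuroD1 can remain near baseline for a fortnight in this preparation, even as granule cell production drops about 90%. Please order DCX and Hes5, which do follow the decline in untreated slices, and add harvests on days 3 and 7. Expect roughly half the fresh-slice level on day 3, and 20–30% later. To make a claim about production itself, count BrdU/Prox1 double-positive cells in sister slices.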